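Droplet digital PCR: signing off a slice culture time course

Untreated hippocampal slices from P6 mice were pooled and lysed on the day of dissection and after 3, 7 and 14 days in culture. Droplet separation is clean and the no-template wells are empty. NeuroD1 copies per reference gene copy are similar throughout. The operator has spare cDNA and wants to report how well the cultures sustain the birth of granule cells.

The usual reading is that steady NeuroD1 means steady neurogenesis, but this transcript can stay near its initial abundance in slices that have lost roughly 90% of their granule cell production. Counting molecules more precisely cannot repair that mismatch.

Possible cause: Maturing granule cells may fail to turn NeuroD1 off in culture, although this is untested. Do not assume that multiplying glia would dilute the signal.

Remedy: Assay DCX in the spare cDNA, and Hes5 if material permits. Divide target copies by reference copies for each pool, divide that ratio by the mean ratio on dissection day, and multiply by 100. Both markers should fall to around half by day 3 and eventually to 20–30%. These are rough guides from limited qPCR evidence. Report them as expression changes, since production falls further.

Confirmation: Expose sister slices to BrdU for 48 hours beginning on day 0 or day 7. Fix each set 14 days after labeling ends, and count cells positive for both BrdU and Prox1 per dentate area. Drop any assay that remains flat as these counts decline.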